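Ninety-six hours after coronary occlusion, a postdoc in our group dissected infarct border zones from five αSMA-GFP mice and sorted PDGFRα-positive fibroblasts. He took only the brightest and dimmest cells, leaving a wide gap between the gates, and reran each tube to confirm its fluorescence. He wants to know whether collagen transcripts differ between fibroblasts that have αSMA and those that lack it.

Neither the gap nor the rerun establishes that the dim cells lack αSMA. This early, green cells are mostly true positives, yet they may represent only a fifth of the protein-positive population. The remainder look dark and would shrink any collagen difference. He should confirm this by co-staining GFP and αSMA, since reporter lines may differ. If they disagree, he should gate fixed cells on αSMA antibody under RNA-preserving conditions, or harvest later, perhaps on day 10, once co-staining shows over 90% agreement both ways and under 10% αSMA-positive cells among the negatives.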